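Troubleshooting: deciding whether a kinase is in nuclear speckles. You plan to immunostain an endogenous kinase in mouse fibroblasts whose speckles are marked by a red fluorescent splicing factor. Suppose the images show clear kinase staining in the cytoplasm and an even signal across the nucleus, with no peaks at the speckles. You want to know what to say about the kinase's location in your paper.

Try the same antibody and protocol on speckles containing a fluorescent fusion of the kinase before calling it absent. Clear staining elsewhere is insufficient: one p32 antibody detects an overexpressed fusion in cytoplasm and nucleoplasm but misses its nuclear puncta. The cause is unknown, and it is not established whether other antibodies or endogenous proteins behave alike.

Co-express the speckle marker with a GFP-kinase fusion that keeps the epitopes and enters the nucleus. Stain with a far-red secondary and confirm that the diffuse fusion is detected. Then pick out speckles by GFP and check whether the kinase antibody is enriched in them. An antibody against GFP or a splicing factor cannot answer this.

If green speckles go unstained, try another antibody, fixation or permeabilisation and repeat the check, or tag the endogenous gene. None of these is a proven fix.

Write "no detectable enrichment" if your antibody tracks the fusion. Call the antibody unvalidated in speckles if the fusion never enters them. For as long as it misses fluorescent speckles, report endogenous recruitment as undetermined.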